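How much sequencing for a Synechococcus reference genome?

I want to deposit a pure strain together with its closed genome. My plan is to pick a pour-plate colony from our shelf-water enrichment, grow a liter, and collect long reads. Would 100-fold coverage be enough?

Usually, but such colonies commonly bring other bacteria along, spoiling your deposit and consuming reads. Try membrane plating, which gives pure, probably clonal colonies for some strains.

Seed soft Pro99 agarose (0.3%, with 1 mM fresh sulfite and 6 mM bicarbonate) with Henriciella at 100,000 cells/mL. Top it with a 0.2 µm polyethersulfone filter and thoroughly dry on 10 µL droplets containing roughly one cyanobacterium each. Seal, allow four to six weeks, then pick generously. Replate anything that clouds marine broth or shows chlorophyll-free cells by SYBR Green cytometry. Sequence a line that passes both.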